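Testing whether an LKB1 function needs kinase activity

When you re-express LKB1 mutants in knockout cells, rescue by the supposedly kinase-dead K78I allele does not show that a function is kinase-independent. In LKB1-knockout MC38 mouse colorectal tumors grown subcutaneously, K78I restores anti-PD-1 sensitivity and partly restores the immune infiltrate, yet fails to slow growth. Wild type restores both drug sensitivity and growth suppression. K78I can therefore look null for growth and other cell-autonomous functions while working in another assay.

K78I is reported to retain about 10% of wild-type activity, so treating it as dead risks crediting catalytic functions to scaffolding. Its effect on transcription depends on this residual activity: cells with K78I are closer to wild type, whereas cells with the inactive D194A allele are closer to the knockout. The anti-PD-1 response may need less activity than growth suppression does, but that has not been shown. A less likely possibility is that K78I rescues this response through scaffolding that D194A disrupts, in which case D194A alone would mislead.

Use D194A as the inactive control and treat K78I as partly active. Compare both with empty vector and wild type at matched protein levels, scoring each phenotype separately. A workable setup is lentiviral expression from an EF1a promoter at a multiplicity of infection below 1.

Blot all four lines for LKB1 and phospho-SIK, beside wild-type lysate diluted into knockout lysate. If K78I's phospho-SIK exceeds empty vector's, residual activity is confirmed. Otherwise, weak activity may be below detection, so still include D194A. If D194A expresses poorly or raises phospho-SIK, resolve that first. If you cannot blot, assume K78I is partly active.

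Provided wild type rescues, rescue by both mutants supports kinase independence, and this usual reading holds for any allele shown to be inactive in your system. Rescue by K78I but not D194A suggests that residual activity suffices. Rescue by neither suggests that more activity is needed. Before blaming a failed rescue on lost catalysis, confirm that the mutant localizes and binds its partners normally.

The difference between the two alleles is known for transcription, but how D194A affects tumor growth or anti-PD-1 response is not established. Neither is whether K78I rescues at endogenous levels or restores anti-PD-1 response in lung tumors.

If you have only K78I data, report which phenotypes a partly active allele restores, and test D194A on your own phenotype before calling it kinase-independent.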